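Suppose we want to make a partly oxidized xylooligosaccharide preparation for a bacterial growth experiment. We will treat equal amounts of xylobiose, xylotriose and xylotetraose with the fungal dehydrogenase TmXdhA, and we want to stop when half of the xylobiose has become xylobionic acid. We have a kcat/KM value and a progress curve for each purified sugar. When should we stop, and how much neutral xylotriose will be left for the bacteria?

Both answers depend on the order of oxidation, and those data won't give it to you. The constants put the longer sugars less than twofold ahead of xylobiose. Mix them, and TmXdhA takes the longer ones severalfold faster. So by the time half your xylobiose has gone, you have much less xylotriose than you calculated, and your bacteria get a different meal from the one you designed.

What you need is a rehearsal with all three sugars in one tube. Use the concentrations, enzyme dose, electron acceptor, pH and temperature of the real preparation. Run it in triplicate, with each sugar alone for comparison, and sample at 1, 3, 7 and 24 hours. Quantify every sugar and every acid by calibrated hydrophilic interaction chromatography with evaporative light scattering detection.

Now plot the mixture's curves. Find where xylobiose crosses half conversion, adding samples if the gap is wide, and read off the xylotriose at that moment. If enough remains, use that stopping time. If too little remains, stop there anyway, remove the enzymes and add back purified xylotriose.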